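Mass spectrometry screens are meant to find compounds that attach to a protein. Crude compounds are often treated first with hydroxylamine to destroy spare reagent. That additive follows them into the assay, where it can wipe out some proteins' signals, possibly by destabilising them.

Now take PCR on sheep nasal swabs. The extracted DNA can inhibit the test so badly that diluting it uncovers more infected animals, with background DNA a possible culprit. In both cases, something arriving with the sample hides what is there.

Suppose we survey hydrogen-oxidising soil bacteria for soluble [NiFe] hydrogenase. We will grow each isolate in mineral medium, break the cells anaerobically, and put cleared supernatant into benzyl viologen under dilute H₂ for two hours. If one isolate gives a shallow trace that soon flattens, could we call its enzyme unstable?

Once again a mixture goes straight into a sensitive test, so bystanders could mute the response. The supernatant is our swab extract, and dye reduction is our PCR. We might discard a sound enzyme because of its surroundings.

We have no additive to omit, however, and dilution is unproven here. Our lead comes from cyanobacterial extracts, which can stall after half an hour despite anoxic handling. Desalting plus a thiol sustains them and roughly doubles their peak rate, probably through inhibitor removal and reactivation. So desalt your extract anaerobically, add 2.5 mM fresh reduced glutathione, and compare it with untreated and desalted-only portions before judging this isolate.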